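Take a negative PCR from a sheep's nasal swab at face value, and you may clear an animal that carries mycoplasma. The extract can contain enough inhibitory material, possibly background DNA, to silence the test, so that using less of it finds more carriers.

Lost signal can also look like success. In a competitive antibody test, fainter color means stronger vaccine. The preservative thimerosal fades the response, perhaps by harming assay proteins, and can flatter a vaccine compared with unpreserved standards. Both samples bring their own interference.

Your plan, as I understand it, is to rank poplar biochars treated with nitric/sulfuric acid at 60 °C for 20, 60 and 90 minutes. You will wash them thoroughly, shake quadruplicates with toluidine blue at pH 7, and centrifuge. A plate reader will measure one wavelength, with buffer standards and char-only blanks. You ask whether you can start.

Your supernatants, too, may carry something that mutes them and spares the standards. Char leachate could hide dye as the swab extract hides bacteria, and, as with the vaccine, faintness scores well. The longer treatments would probably rank too high.

At 60–90 minutes, this oxidation can make even well-washed char shed fragments that seemingly bind dye and shift its band about 35 nm toward longer wavelengths. Your blanks can't fix that, and because the spectrum itself changes, neither dilution nor matched standards is a proven cure.

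First scan every char's supernatant, its dye-free leachate, and that leachate with known dye added. Calculate percentages only where corrected shape and response match dye in buffer. Report any char that shifts the band as unquantifiable by this assay, and keep it out of your ranking.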